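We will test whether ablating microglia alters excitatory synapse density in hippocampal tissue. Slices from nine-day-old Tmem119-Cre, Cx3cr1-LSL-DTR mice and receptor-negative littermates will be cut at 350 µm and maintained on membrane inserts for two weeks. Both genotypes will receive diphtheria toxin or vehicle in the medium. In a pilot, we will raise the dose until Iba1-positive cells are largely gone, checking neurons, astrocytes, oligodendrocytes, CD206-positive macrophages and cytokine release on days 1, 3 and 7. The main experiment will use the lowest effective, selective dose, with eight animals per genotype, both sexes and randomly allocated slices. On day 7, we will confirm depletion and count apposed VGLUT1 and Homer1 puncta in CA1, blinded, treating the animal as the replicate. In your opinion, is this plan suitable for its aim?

Microglia in these slices experience cutting injury, clear debris and then spend two weeks adapting to culture before meeting the toxin. Along the way they are likely to reduce Tmem119 expression, which might seem to threaten the targeting. However, Cre removes the stop cassette permanently, and receptor expression thereafter depends on Cx3cr1, which generally remains active in cultured microglia. Incomplete recombination in young tissue or weak receptor expression would appear as surviving Iba1-positive cells, which both the pilot and the final depletion check would reveal.

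The toxin must also reach its targets through the insert while sparing their neighbors. Slices thin considerably in culture, and the dose is being set by observed depletion, so penetration is tested directly. Mouse cells lacking the introduced receptor are highly resistant. Requiring both promoters limits targeting of other macrophages, and the CD206, neuronal and glial checks test that selectivity. Toxin-treated, receptor-negative slices cover effects of the preparation itself, while vehicle in both genotypes covers baseline differences due to the engineered alleles.

Neurons will next experience microglia dying around them, potentially with cytokine release and astrocyte activation. Either could alter synapses, but sampling on days 1, 3 and 7 spans both the early death phase and its aftermath, and informs the choice of dose. Some local response is also part of ablation, which is the stated subject of the experiment. There is no circulation to supply replacement monocytes, and regrowth from survivors would be visible on day 7. Synapses turn over actively at this stage, so several days without microglia offer a reasonable window for change, and apposed VGLUT1 and Homer1 puncta are a suitable structural measure.

The risk of a misleading result appears low, because each plausible failure is either unlikely or already monitored. With fairly high confidence, the plan is suitable for testing whether microglial ablation changes excitatory synapse density in cultured hippocampal slices, and it should go ahead as planned.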